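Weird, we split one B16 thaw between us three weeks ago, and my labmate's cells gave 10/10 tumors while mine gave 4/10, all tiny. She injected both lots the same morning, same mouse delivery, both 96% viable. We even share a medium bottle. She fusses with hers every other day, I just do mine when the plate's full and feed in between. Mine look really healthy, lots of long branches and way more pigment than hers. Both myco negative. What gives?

Most likely it's letting the plates fill up. Crowding and spent medium probably push B16 toward a differentiated, slower growing state, and long branches with heavy pigment are the classic signs. Those cells can be 96% viable and still make poor tumors.

Thaw a fresh vial or take a split of hers, since yours may not fully recover. Passage every two days or so, always before 80% confluence, as feeding doesn't replace splitting. Inject within three to five passages, harvesting at 50 to 70%, and don't bank your current culture.

To check, seed both lots equally and count over three days. I'd expect yours to lag. If they stay dark and slow after several sparse passages, you've probably selected a different population. From now on, check the pellet at every spin, using hers as a reference. You want gray to white, and if it turns black, start a fresh vial however good the viability is.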